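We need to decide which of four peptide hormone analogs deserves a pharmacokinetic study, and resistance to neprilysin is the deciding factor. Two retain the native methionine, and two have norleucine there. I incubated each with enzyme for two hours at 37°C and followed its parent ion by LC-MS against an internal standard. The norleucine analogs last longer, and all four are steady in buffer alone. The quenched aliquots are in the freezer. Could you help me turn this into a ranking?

Hold the ranking until you know where the methionine analogs went. Oxidation moves a peptide off its parent ion without cutting it, and can affect nearly half the material in two hours. That alone could put norleucine ahead. Steady buffer controls do not settle this, because oxidation may depend on the enzyme preparation. Evidence for that dependence is limited, so examine the digests themselves.

1. Run full scans of each analog's first and last aliquots, looking for fragments and for full-length peptide heavier by 16 or 32 Da.
2. Reinject the series, recording every full-length form at m/z = (M + 15.999n + 1.007z)/z, with average mass M, n added oxygens and charge z.
3. Integrate each form at its own retention time, keeping the charge states fixed.
4. Add the oxidized areas to the unmodified area, divide by the internal standard area, and normalize to time zero.

Rank on these totals, fitting half-lives only where they fall and fragments grow. Analogs with flat totals and no fragments tie, provided the enzyme cleaves angiotensin II in parallel. List oxidation as a separate liability, since it may reduce potency.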